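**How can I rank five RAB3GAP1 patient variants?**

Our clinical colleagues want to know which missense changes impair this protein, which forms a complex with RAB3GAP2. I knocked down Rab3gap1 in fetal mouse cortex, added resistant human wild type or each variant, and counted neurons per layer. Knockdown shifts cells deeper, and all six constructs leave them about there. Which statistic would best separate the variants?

**Best answer:** Get wild-type rescue working first, by testing it with co-expressed RAB3GAP2. Until wild type rescues, no statistic can rank these variants. The subunits depend on each other, and endogenous RAB3GAP2, though untargeted, may not support the added protein. Your result therefore establishes neither damaging variants nor an off-target hairpin.

Compare non-targeting control with knockdown plus vector, wild type, RAB3GAP2, or both. If only the pair restores positioning, retest every variant with RAB3GAP2 at comparable protein levels. Check solubility separately, because co-expression can make an unstable variant look harmless.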